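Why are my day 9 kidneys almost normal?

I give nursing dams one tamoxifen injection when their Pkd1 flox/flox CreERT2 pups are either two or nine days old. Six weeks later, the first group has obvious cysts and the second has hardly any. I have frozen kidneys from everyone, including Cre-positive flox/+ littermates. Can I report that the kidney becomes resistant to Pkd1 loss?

Best answer: First establish that the gene was lost. With milk delivery, measured kidney Pkd1 deletion can drop from roughly a quarter of alleles at day 2 to around 1% after the first week, far faster than growth predicts.

Run droplet digital PCR on heterozygotes from both induction days. Percent deletion is 200 × (1 − R/R0), where R is the ratio of copies inside to outside the floxed region and R0 is its wild-type value. Retained excised circles can hide deletion, so confirm both groups with a calibrated recombined-junction assay. Plan for 1% or less, merging wells until you have 100 junction positives.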